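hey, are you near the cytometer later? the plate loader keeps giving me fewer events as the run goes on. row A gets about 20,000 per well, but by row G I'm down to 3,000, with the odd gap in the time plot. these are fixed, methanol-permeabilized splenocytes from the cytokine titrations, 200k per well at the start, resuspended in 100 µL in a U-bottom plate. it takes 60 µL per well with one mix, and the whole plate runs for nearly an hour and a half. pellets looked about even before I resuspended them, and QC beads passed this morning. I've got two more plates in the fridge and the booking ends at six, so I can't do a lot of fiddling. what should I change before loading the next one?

I can't come by, but this sounds like cells settling, with one mix too weak to lift them. Set three to five mixes of about 50 µL per well, and run two rows at a time, resuspending with a multichannel just before each pair. Turn on plate shaking if your loader has it.

The time gaps are probably small clumps or air. Top the wells up to about 120 µL with FACS buffer and take 75 µL, which samples about the same fraction while leaving a little more behind. Avoid bubbles when mixing, and give the probe a five-minute clean and water rinse before loading.

For a quick check, add 60 µL of buffer to a row G well from the first plate, pipette well and rerun it. If counts jump despite the dilution, it was settling. If they stay low, try a freshly mixed well from the next plate. Low counts or gaps there suggest a partial clog, so backflush or prime and check the sheath level. If the loader still misbehaves, switch to tubes for your key samples.

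Two plates will take at least three hours at this pace. If that runs past six, keep one sealed and dark at 4 °C for tomorrow. Fixed cells generally hold overnight, but keep each titration and its controls in the same session.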